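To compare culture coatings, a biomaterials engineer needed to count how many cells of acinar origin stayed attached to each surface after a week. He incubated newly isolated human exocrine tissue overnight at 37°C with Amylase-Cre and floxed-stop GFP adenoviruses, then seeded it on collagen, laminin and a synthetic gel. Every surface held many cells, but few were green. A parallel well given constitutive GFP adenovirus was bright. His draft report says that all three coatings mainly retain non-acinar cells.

The draft mistakes a lack of label for a lack of acinar ancestry. His bright control shows that adenovirus gets in, but Cre also requires the Amylase promoter, which declines rapidly in warm acinar cells. His surfaces may be covered with acinar descendants that were never marked.

He should repeat the labelling with a full night at 4°C, which keeps the cells differentiated while transduction proceeds. Fresh, washed clusters go into cold, serum-free medium with each vector at 100 infectious units per cell. The following day he should rinse them, seed equal portions in medium with 5% fetal bovine serum, and warm them to 37°C. GFP can be scored from about the fifth day.

Even good labelling leaves around seven cells in ten dark. He should therefore compare green counts between coatings seeded from one labelled batch, and never classify dark cells as non-acinar. The approach has had little testing, so he should verify the gain on his surfaces against warm-infected cells from the same donor, with a reporter-only well for background.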